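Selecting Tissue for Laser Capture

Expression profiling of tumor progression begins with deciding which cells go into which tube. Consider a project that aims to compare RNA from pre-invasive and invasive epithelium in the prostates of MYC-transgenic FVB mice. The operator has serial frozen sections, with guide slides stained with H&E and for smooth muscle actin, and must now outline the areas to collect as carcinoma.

Add a guide slide stained for keratin 5 or p63, with benign glands as positive controls. Collect as carcinoma only glands that both infiltrate stroma or fat and entirely lack basal staining on two levels. Selecting by absent muscle would contaminate the sample, because pre-invasive cribriform lesions often lose almost their whole sheath while retaining basal cells. Selecting by nuclear appearance also fails, since the microinvasive buds that grow from these lesions are less atypical than prostatic intraepithelial neoplasia. Give such buds their own tube, and note whether basal cells accompany them.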